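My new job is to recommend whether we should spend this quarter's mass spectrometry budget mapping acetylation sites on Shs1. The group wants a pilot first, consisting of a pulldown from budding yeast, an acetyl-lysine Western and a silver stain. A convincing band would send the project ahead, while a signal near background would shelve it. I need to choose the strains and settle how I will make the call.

The standard move would be to tag Shs1 and pull on the tag, but that could shelve a good project. Shs1 carrying C-terminal GFP blots much more weakly for acetyl-lysine than the untagged protein. Swapping in triple-HA won't rescue me, because it also suppresses the signal. I would be making a budget decision on a faint band of my own making.

So I need Cdc11-GFP as the handle, with Shs1 left alone. That restricts me to the Shs1 that travels with Cdc11, which is fine, since I can submit the same material for mapping. I also need Cdc11-GFP in an *shs1Δ* background to be sure which band is which.

After capture, I'll do three 1 mL washes in ice-cold buffer with 300 mM sodium acetate and 0.5% NP-40, then run 7.5% gels. The silver stain will tell me how much Shs1 lies behind the blot signal.

If I recover little Shs1, I'll repeat the preparation. If there is plenty but its signal stays at background on a working blot, I'll advise holding the money. If the native band is clearly positive and absent from the deletion, I'll recommend booking the mapping run.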